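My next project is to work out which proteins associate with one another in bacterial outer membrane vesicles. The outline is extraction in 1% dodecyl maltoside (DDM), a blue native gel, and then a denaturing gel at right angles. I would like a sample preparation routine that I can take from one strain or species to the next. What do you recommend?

Build the routine around a single wash. Vesicle extracts put straight on the gel can smear so badly that even plentiful partners never form aligned spots. This is established for Porphyromonas gingivalis mutants, and washing gives much better resolution in the ATCC 33277 background.

Begin with a roughly tenfold dilution of cold extract into native sample buffer with 0.5% DDM. Return it to its starting volume on a 100 kDa ultrafilter, trying about 3,000 × g in a refrigerated centrifuge. Repeat the protein assay and look for your targets in the filtrate. Add dye only when ready to load, starting at 0.5 µl of 5% Coomassie G-250 for every 20 µl.

With any other species, use the first gel to compare equal protein from untreated extract, extract merely diluted to 0.5% DDM, and washed extract. Filtration is unnecessary when either unfiltered lane is sharp, and earns its place when only the washed lane resolves and still holds your targets. Write the single wash into your protocol as the default.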